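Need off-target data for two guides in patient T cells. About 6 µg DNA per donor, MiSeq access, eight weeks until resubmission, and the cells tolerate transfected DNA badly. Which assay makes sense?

I'd use CHANGE-seq to find candidate sites, then amplicon sequencing to measure editing in the patient T cells. It works on purified DNA and needs about 5 µg per prep. CIRCLE-seq needs around 25 µg with sonication, but enzymatic fragmentation can improve circle recovery enough that about 4 µg per cleavage reaction may do, making it a good alternative if Tn5 is hard to get. GUIDE-seq requires the transfected DNA tag your cells are likely to tolerate poorly.

Either way, six micrograms won't reliably cover two guides, replicates and validation, so do discovery on healthy donor DNA and save the patient material.

1. In weeks 1 and 2, get the reagents and practice on spare DNA. Source the Tn5 first, since it must be loaded with the custom adapter and is the likeliest delay.
2. In weeks 3 and 4, run each guide in duplicate with a no-nuclease control. Use about 125 ng of circles per reaction and a few million paired 150 bp reads per library.
3. In weeks 5 and 6, sequence the target and the top 20 to 50 sites per guide, plus close predicted matches, in RNP-edited and unedited patient cells. Multiplex with rhAmpSeq or similar to conserve DNA. About 100 ng per pool and at least 10,000 reads per site can approach 0.1% sensitivity.
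4. Keep weeks 7 and 8 for repeats and writing.

Start editing the cells now if you haven't, harvesting after three to five days, and check panel lead times. In the resubmission, note that healthy donor discovery can miss sites created by patient variants.

If CHANGE-seq isn't working by week 3, outsource it or run CIRCLE-seq on healthy donor DNA. If you fragment enzymatically, for example with KAPA HyperPlus, check circle yield on spare DNA first, since that version is less established. DISCOVER-seq is better if reviewers insist on discovery in cells, as it needs no DNA tag, but it takes millions of cells, ChIP experience and more depth than a MiSeq comfortably provides. At minimum, sequence predicted sites, although that won't satisfy a request for unbiased discovery.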